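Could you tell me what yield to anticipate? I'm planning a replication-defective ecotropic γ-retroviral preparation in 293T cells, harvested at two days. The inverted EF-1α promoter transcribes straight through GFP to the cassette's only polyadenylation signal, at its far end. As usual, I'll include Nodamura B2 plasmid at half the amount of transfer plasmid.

Whenever a rescue agent goes in by habit, I ask whether anything still needs rescuing, because otherwise only its drawbacks remain. B2 can lower titer when an intron carrying an antisense polyadenylation signal has already prevented double-stranded RNA, possibly by hampering genome packaging.

That requires the antisense transcript to end almost as soon as it starts. Yours runs the full length of GFP, so it can pair with the vector genome, and B2 has real work to do.

Keep your usual mix. Expect a partial recovery, with more vector than you would get without B2, though probably less than a forward cassette would give. Read the titer from a dilution giving under 20% positive cells.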